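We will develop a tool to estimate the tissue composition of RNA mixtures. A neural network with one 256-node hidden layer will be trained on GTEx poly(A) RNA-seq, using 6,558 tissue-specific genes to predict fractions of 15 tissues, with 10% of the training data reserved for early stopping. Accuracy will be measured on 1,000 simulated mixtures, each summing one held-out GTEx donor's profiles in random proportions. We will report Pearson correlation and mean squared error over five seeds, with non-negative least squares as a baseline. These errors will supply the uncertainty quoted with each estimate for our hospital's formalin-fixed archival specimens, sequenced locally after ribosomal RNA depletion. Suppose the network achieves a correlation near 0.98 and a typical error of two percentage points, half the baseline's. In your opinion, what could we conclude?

The error bars come from GTEx poly(A) libraries but will be attached to formalin-fixed, rRNA-depleted specimens. That difference matters. Fixation fragments RNA, and depletion retains intronic and non-polyadenylated transcripts, shifting measured expression gene by gene, often severalfold. Holding out donors tests none of this, and five seeds capture only training variability.

We could conclude that the network beats least squares on simulated GTEx mixtures. Its error on archival specimens will probably exceed two points, may be systematic, and could erase that advantage. Before quoting any uncertainty, the authors should test both methods on known mixtures of locally fixed tissues processed through the hospital's own pipeline.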